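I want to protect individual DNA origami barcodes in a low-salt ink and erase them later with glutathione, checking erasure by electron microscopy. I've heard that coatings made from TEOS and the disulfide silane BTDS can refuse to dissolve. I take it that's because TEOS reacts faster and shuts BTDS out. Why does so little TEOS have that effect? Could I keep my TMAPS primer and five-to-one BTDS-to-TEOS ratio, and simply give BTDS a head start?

The usual approach is to keep some TEOS and adjust the mixture to favor disulfides, but a disulfide-rich feed doesn't ensure a degradable coating. At your ratio, BTDS contributes about 90% of the silicon, and the coating on origami crystals still doesn't dissolve in glutathione.

Your explanation is the leading one, though I wouldn't build a protocol on it. TEOS might well react early enough to form most of the shell. It is also possible that BTDS enters in quantity and that TEOS supplies enough permanent connections to hold everything together after reduction. In that event, a head start could achieve little. Leaving TEOS out deals with either possibility, and it gives a coating that protects origami until glutathione disrupts it.

The picture for blends is also uneven across laboratories, so find out how your barcodes respond:

1. Take 50 µL of barcodes at 50 nM and add TMAPS at six times the molar amount of nucleobases.
2. Add undiluted BTDS at 125 times the nucleobase amount and rotate for four days. Don't borrow the six-hour timing used for TEOS, which is too brief for protection here. Crystals have their own one-day procedure.
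3. Prepare your blend in parallel with the same total dose and time. Include a head-start version if you wish.
4. Divide each preparation and incubate for three hours, one half with fresh 10 mM glutathione and the other without.
5. Wash, then leave everything for three hours in magnesium-free Tris-acetate-EDTA.
6. Image the samples alongside bare barcodes. Score whether the pattern is lost, as a good deal of silica can outlast the structure.

You want readable barcodes in the untreated half and destroyed ones in the treated half. Develop the ink around TMAPS and BTDS alone, and bring TEOS back only in a formulation that meets both requirements.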